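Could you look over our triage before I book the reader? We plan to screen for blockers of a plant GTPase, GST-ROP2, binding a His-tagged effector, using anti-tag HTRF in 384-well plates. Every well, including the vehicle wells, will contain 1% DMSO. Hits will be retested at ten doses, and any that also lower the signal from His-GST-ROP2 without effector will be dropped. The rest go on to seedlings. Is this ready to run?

Solvent effects would be most people's first concern, but your DMSO is matched throughout. I would pause instead at the rejection step, where the control includes one of the molecules you hope the compounds will bind.

A control can only convict a compound of interference if a real hit would leave it alone. Removing the partner removes the interaction, but the target's binding sites remain, and occupying one may change the signal.

With a dual-tagged GTPase, real binders can do just that. One plausible but unproven explanation is that GST dimerises, some signal passes between neighbouring molecules, and a ligand alters their association. For ROP2 this is only a suspicion, but if it holds, you would discard true binders before they reached a seedling.

So change the rule: activity against His-GST-ROP2 without effector doesn't establish an artefact. Keep those hits until you have tested them against His-tagged GST alone. Titrate His-GST-ROP2 to match the primary signal, use His-GST at that same concentration with identical antibodies and buffer, and run your ten doses in all three assays. Reject compounds that inhibit His-GST at concentrations comparable to the primary assay. Where His-GST stays flat, measure binding to GST-free ROP2 by thermophoresis or SPR, including the hits that were flat in both controls for comparison.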